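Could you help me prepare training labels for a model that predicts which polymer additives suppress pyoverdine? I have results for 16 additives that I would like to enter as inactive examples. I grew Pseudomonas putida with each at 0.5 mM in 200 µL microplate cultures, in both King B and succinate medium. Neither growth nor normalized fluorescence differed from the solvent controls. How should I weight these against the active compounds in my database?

Flat readings like yours can arise because the additives do nothing, or because growth in wells already restricts pyoverdine and hides their effect. Both media would share that restriction. Oxygen supply is a plausible cause, although mixing and sorption to plastic could contribute. Your model could therefore learn that strong inhibitors are inactive, so settle the labels before the weights.

Regrow the strain with all 16 additives at 0.5 mM, since nothing in the screen identifies likely responders. Use 5 mL of succinate medium in 50 mL conical flasks at around 180 rpm. Set up matching plates from the same inocula, with solvent controls in each format and three or more biological replicates.

At equivalent growth phases, subtract additive-only blanks and divide fluorescence by cell density. Within each format, estimate R = treated/control and its confidence interval.

Assign an inactive label only when both intervals exclude a meaningful change, and store the conditions with it. Where formats disagree, keep both values and run a dose series in the responsive one. How often this happens in P. putida is uncertain. Until you have checked, enter "no effect in microplates."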